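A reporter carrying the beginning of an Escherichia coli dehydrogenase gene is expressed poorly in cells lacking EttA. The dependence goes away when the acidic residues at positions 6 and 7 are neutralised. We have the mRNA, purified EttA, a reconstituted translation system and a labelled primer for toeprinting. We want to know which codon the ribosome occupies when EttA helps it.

A toeprint forms when reverse transcriptase meets a bound ribosome. Its intensity therefore reflects how many ribosomes reach a codon and how long they stay. Acidic nascent peptides can destabilise ribosomes, probably making them fall off, so a real obstacle may leave no band for EttA to clear.

It follows that something must hold those ribosomes in place. EttA-EQ2, with both catalytic Walker B glutamates changed to glutamine, enters an empty E site but cannot hydrolyse ATP to leave. It traps some ribosomes at initiation, yet others can elongate and be captured at the motif.

Because this mutant inhibits translation itself, its bands need a specificity control. Translate both native and neutralised templates with buffer, 5 µM EttA or 5 µM EttA-EQ2. Include ladders, ribosome-free lanes and retapamulin initiation markers.

Accept an internal band only if neutralisation removes it under the same treatment, then count 15–16 nucleotides upstream to the P site. A band seen with EttA-EQ2 but not buffer suggests a captured unstable complex. The supporting evidence is limited, so check the assignment with single substitutions in the reporter.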